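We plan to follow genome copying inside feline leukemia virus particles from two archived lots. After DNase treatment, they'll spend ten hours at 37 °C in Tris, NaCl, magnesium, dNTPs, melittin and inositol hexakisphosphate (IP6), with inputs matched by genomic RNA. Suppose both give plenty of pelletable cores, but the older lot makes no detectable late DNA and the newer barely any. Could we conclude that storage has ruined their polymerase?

Best answer: Unequal loading would be most people's first thought, but you have matched the RNA. My concern is that structural survival is your only evidence that the reaction conditions are adequate. An assembly can persist while a later requirement goes unmet, so its presence overstates what it can do. In gene editing, a reporter with its own promoter can light up cells that make almost none of the corrective protein inserted beside it.

Your pellet is that glow, and trusting it could make you blame sound particles for a deficient buffer. In permeabilized murine leukemia virus, IP6 and dNTPs are insufficient: efficient synthesis also takes millimolar ribonucleotides, for unknown reasons. ATP or CTP works, whereas GTP, UTP and extra IP6 stabilize cores without restoring full synthesis.

For your virus this is only a suspicion. Run both lots with and without 6.7 mM neutralized ATP, starting at 40 µM IP6, and measure early and late DNA. If ATP is what's missing, late products should rise.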